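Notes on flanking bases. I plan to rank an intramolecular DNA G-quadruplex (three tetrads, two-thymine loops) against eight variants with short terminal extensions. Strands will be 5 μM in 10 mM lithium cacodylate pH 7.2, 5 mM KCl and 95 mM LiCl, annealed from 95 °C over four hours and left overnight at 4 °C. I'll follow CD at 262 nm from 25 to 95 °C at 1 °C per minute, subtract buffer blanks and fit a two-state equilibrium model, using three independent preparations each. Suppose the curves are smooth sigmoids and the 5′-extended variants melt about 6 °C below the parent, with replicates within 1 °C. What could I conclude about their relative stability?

Equilibrium melting analysis was developed largely on short duplexes and hairpins, and it assumes that folding keeps pace with heating. Four-stranded quadruplexes, and very stable ones in high potassium, can fail that test badly. Yours is intramolecular, with short loops and only 5 mM potassium, so near the midpoint it should relax in roughly seconds to a minute. That means a lag of about a degree, much of it shared between variants. Explaining your gap would need about six minutes of extra lag in the parent, which is unlikely. A cooling scan would confirm this cheaply.

The fit also assumes two states. A blunt-ended parallel parent may stack into dimers that a 5′ extension disrupts, and smooth sigmoids would not exclude this. That would affect the explanation and the fitted enthalpies, but would leave the observed thermal ranking intact.

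You could conclude that the 5′-extended variants are less thermally stable than the parent, by about 6 °C at 5 μM in this buffer. Treat variants within about a degree of each other as tied. The melts alone would not show whether the extensions weaken the individual fold or remove stabilising end stacking.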